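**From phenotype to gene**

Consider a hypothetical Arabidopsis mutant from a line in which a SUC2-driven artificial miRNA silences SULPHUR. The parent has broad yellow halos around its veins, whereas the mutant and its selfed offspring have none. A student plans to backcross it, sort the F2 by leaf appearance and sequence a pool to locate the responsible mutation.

Vein halos mislead when their persistence is taken to mean normal movement. They remain clear, although reduced, in the movement-defective mutants *pmr5* and *pmr6*, which is why new leaf screens should use the epidermal ATML1 promoter. That problem can only hide a mutant, and this one is already plainly visible. Whatever process the mutation disrupts, complete halo loss is a heritable trait that can be mapped. The student should keep SUC2, backcross to the reporter parent and sequence the pooled F2 plants that lack halos.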